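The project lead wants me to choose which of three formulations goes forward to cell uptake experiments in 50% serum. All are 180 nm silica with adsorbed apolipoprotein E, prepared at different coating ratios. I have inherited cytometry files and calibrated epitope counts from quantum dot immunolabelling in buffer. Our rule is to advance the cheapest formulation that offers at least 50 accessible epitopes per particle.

The choice depends on counts in serum, and I don't have those yet. They may be only 5–10% of the buffer values even with free apolipoprotein E removed, so meeting our cutoff could take 500–1,000 epitopes in buffer. That factor comes from only a few targets, so I should measure each formulation before choosing.

I'll run probe series in buffer and depleted 50% serum, shake for an hour at 37 °C, and skip the wash. Our cytometer needs many of these particles in the beam at once, so I'll raise their concentration until scatter stands clear of probe-only medium, then keep it and the settings identical throughout. Reading washed, labelled particles by both cytometry and fluorimetry, against same-batch dots, will convert plateaus into rough counts, assuming about one antibody per dot.

I also need to know why a candidate fails. One aliquot will see serum, be washed and be stained in buffer, which tests for lost coating. Another will be stained, washed and moved into serum, which tests for quenching. If both stay bright and depletion checks out, access is the problem.

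I'll apply our rule to the serum counts, remembering that antibody access cannot guarantee uptake.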